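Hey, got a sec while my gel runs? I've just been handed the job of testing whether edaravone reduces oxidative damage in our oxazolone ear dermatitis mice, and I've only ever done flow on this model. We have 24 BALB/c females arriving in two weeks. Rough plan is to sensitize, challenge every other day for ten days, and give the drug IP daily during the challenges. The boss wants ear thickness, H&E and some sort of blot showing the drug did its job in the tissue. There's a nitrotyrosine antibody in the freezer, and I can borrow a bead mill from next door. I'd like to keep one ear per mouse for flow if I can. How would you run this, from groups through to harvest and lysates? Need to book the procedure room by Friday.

I'd run three groups of eight: solvent control, oxazolone plus vehicle, and oxazolone plus edaravone.

- Sensitize shaved abdomens with 2% oxazolone on day 0. Challenge both ears with 20 µL of 0.3% on days 7, 9, 11, 13 and 15.
- Give fresh edaravone daily, starting around 10 mg/kg, 30 minutes before challenges. Measure thickness beforehand, blinded.
- On day 16, measure thickness, then stagger final drug or vehicle injections and harvest each mouse 30 minutes later. Skin nitrotyrosine can rebound within a day of a short-acting antioxidant. The best interval for edaravone is uncertain, so pilot it if you have spare mice.
- Keep one ear for flow and immediately split the other between formalin and liquid nitrogen.
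- Mince, then bead mill cold in RIPA with protease inhibitors.

Check your antibody's host. Anti-mouse secondaries detect the IgG in inflamed ears, so use a rabbit or HRP-conjugated primary, with no-primary and nitrated BSA controls. Blot for 4-HNE as a fallback, provided oxazolone raises it.

Book day 0 and days 7 through 16, after a week's acclimation.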